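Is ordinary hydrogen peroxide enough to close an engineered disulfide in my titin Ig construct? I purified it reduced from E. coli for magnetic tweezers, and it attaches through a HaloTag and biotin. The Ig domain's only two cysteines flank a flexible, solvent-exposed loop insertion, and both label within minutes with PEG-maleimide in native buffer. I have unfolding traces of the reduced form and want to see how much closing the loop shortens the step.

Yes, go ahead with peroxide. It falls short when a pair is buried in a folded core, where the cysteines can stay reduced for days and a copper catalyst is called for. Yours react quickly with a bulky label while the domain is folded, so peroxide can reach them too. Adding copper would bring a needless risk of side-chain damage.

Remove the reductant and perform your usual mild peroxide oxidation, keeping the protein dilute to favour bonds within a molecule. Follow a small aliquot by loss of maleimide labelling, then remove the peroxide by size exclusion. A nonreducing gel will reveal linked dimers, and intact mass will reveal overoxidation. Do not finish with TCEP, because it would open your accessible bond, and your attachments need no free thiols anyway.

Expect the contour length gain to fall by roughly 0.4 nm for every residue enclosed. Convert that to extension at your working force and compare with the reduced traces. The proportion of Ig unfolding steps with the shorter length estimates your conversion.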